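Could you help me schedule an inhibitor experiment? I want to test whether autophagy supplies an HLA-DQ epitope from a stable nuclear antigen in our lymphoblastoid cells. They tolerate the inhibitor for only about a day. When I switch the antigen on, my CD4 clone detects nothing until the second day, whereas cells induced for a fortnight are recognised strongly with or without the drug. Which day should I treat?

Your fortnight-old cultures already carry epitopes that can mask inhibition, while newly induced cells are still accumulating protein. Clear the older cultures' display with 20 minutes on ice in pH 3.1 citrate/phosphate (0.131 M citric acid, 0.066 M Na2HPO4). This can remove class II recognition while sparing the cells. Neutralise, wash and reculture with drug or vehicle. Fix samples immediately and through the day, comparing each with matched unstripped cells after subtracting antigen-negative background. Evidence for DQ is thin, so verify initial loss, viability, added-peptide presentation and measurable vehicle recovery before interpreting inhibition.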